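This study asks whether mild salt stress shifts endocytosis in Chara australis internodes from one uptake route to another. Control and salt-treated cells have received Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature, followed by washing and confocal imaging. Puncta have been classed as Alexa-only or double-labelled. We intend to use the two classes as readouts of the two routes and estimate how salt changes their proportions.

The classes must be validated before any salt effect is estimated. The wall can delay the dyes unequally, so vesicles from one route may appear single-labelled simply because they formed before both dyes arrived.

We will therefore add cold-loaded cells to each treatment. They will be chilled for ten minutes, then held **on ice for 45 minutes in 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together**. This pauses endocytosis while both dyes cross the wall. After a ten-minute ice-cold wash and a check that the cytoplasm lacks puncta, cells will be chased for 40 minutes at room temperature. Warm-pulsed cells will receive an equal chase.

The outcome per cell will be double-labelled puncta divided by all Alexa-positive puncta. If cold loading largely removes the Alexa-only class, we will report a probable staining or detection effect and drop the route comparison. Otherwise, we will extend loading until overlap plateaus and check detection limits before comparing treatments.

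Wall retention remains unproven, so high overlap will not be taken to exclude all sorting.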